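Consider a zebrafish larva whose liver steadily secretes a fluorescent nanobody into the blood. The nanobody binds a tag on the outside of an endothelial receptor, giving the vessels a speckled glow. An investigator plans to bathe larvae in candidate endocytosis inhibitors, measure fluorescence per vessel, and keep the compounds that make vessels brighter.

This rule could discard the effective compounds. Continuously supplied nanobody accumulates inside cells with its receptor and can outshine the surface despite quenching and degradation. Inhibiting uptake then dims the vessel. If internal signal is triple the surface signal, surface labeling must quadruple just to offset a complete, sustained block.

First compare summed punctate and diffuse fluorescence in untreated larvae, identifying internal puncta with endosome markers and photobleaching of directly tagged receptor. If internal signal dominates, look for dimmer vessels with fewer puncta. Evidence across organisms is thin, so calibrate with an established uptake block.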